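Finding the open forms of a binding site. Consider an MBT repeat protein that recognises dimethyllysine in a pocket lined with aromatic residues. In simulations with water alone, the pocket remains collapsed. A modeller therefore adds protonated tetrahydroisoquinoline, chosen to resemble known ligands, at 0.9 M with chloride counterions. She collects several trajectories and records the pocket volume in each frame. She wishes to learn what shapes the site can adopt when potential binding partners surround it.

The nominal concentration is meaningful only if the probes mix. Near 1 M, electrostatic repulsion is screened over roughly 3 Å, and simulated aromatic cations may stack together instead of visiting the pocket. The signs are long-lived clusters and a pronounced peak at 3.5–6 Å in the ring-centre radial distribution function.

Where these appear, an uncharged dummy site is placed at each aromatic ring's centre, with the pair potential

U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6].

Taking Rmin = 12 Å and ε = 0.0001 kcal/mol imposes about 53 kcal/mol at 4 Å but only 0.4 at 6 Å. Amber files expect Rmin/2, namely 6 Å. All Lennard-Jones terms between dummies and other atom types must be zero, leaving contacts with water and protein unchanged.

These values have been little tested beyond isoindoline, so the modeller should verify that the peak disappears and the curve settles near one. She then discards the mixing period and seeks open forms among minor side-chain clusters, alongside separate neutral-probe runs. The correction is inappropriate when probes already disperse or self-association is itself the question.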